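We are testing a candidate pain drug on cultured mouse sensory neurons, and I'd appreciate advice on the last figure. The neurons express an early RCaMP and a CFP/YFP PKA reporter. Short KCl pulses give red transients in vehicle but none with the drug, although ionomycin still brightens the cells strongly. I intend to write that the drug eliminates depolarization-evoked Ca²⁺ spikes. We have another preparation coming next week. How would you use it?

Use it to look for spikes too small for RCaMP. Its Kd is around 1 μM, so it can respond strongly to ionomycin yet barely register a rise of 100 nM from rest.

1. Co-express YC-Nano50, with a Kd around 50 nM, and RCaMP on half the coverslips. Leave out the PKA reporter there because it also uses CFP and YFP. Keep your original pair on the others.
2. Apply one KCl schedule to both sets, with and without drug. Pretreat, maintain the drug during washes, and include buffer-only switches.
3. Express red intensity and the background-corrected yellow/cyan ratio relative to baseline. Verify that both Ca²⁺ sensors answer every vehicle pulse.
4. Identify spikes as reversible YC-Nano50 rises that track KCl and exceed the buffer switches.

If YC-Nano50 alone responds, write that spikes persist in parallel neurons but escape RCaMP. If neither responds, use ionomycin to check that YC-Nano50 was not saturated at rest, then write "no detectable spikes."

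This precaution rests on limited evidence from another cell type. These coverslips will test it in yours, though they won't quantify any shrinkage or exclude direct drug interference with RCaMP.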